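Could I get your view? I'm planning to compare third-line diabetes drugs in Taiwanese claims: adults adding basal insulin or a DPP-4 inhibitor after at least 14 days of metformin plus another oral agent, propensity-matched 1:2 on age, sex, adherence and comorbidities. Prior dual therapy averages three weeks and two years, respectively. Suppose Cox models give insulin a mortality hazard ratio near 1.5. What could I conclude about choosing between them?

Propensity matching makes groups comparable on what goes into the score, and on other things only as far as they track those variables. For the hazard ratio to guide a choice, the matched patients need to be people who could plausibly have received either drug at the same point in their illness.

So I'm wondering who gets in under a 14-day minimum. If it admitted a few rapid escalators to each arm, I wouldn't mind. But your averages are three weeks for insulin and two years for DPP-4 inhibitors, so rapid escalation describes essentially the whole insulin arm. Three weeks is too soon to judge dual therapy by HbA1c, which takes about three months to settle. Someone given insulin that quickly is likely to have severe hyperglycaemia, weight loss, an acute admission, steroid treatment or perhaps an underlying cancer. Someone adding a tablet after two years is more likely to be a stable outpatient whose control has drifted.

Would matching repair that? Age, sex and comorbidity codes capture little of that urgency, and adherence over three weeks means little. Longer-standing diabetes in the DPP-4 arm might push the other way, but I'd expect acute illness to dominate early mortality, and it could readily produce a ratio of 1.5. Adding duration to the score won't rescue much when the groups barely overlap.

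You could conclude that these insulin starters died at a higher rate, but not that choosing a DPP-4 inhibitor would have helped them. I'd require at least three to six months of stable dual therapy in both arms, match on its duration, exclude starts around hospital admissions, and obtain HbA1c and kidney function if possible. Count the remaining insulin patients first. With a three-week average there may be very few, in which case this cohort can't answer the treatment question.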